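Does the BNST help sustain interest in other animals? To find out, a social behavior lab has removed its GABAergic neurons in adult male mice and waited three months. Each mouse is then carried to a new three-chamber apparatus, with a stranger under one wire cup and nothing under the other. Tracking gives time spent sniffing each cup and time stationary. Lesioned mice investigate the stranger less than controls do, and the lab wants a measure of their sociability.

Record EEG with synchronized video throughout the transfer and social test before treating sniffing as sociability. The reason follows from how the seconds accumulate.

The BNST helps restrain excitatory neurons in the posterior basolateral amygdala. Losing that restraint probably explains why ablated mice can develop epilepsy within two months. New surroundings may precipitate seizures, though support for this is thin, so the apparatus itself is the place to check.

Suppose a session lasts T seconds, of which U are spent seizing or recovering. If the mouse sniffs for a fraction p of the remaining time and hardly at all otherwise, total sniffing is S = p(T − U). A lower S can mean lower p or higher U, and tracking alone cannot separate them.

To measure U, record both groups, using several home-cage days and control traces to set thresholds. Look for spikes and high-amplitude discharges followed by flattening, and mark each seizure from onset until the EEG recovers. Estimate p as sniffing outside those intervals divided by T − U. Report it beside S/T and seizure incidence.

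Chronic epilepsy could also lower p, and skull electrodes can miss deep events, so even this estimate does not prove a social function.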